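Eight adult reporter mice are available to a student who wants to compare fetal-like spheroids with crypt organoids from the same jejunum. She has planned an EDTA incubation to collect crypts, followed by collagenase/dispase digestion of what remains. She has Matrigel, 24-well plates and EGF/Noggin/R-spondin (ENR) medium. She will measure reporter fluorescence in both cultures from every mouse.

**How should she seed the digest?** She should spread it in liquid ENR on set Matrigel, allow one hour at 37°C for attachment, remove the liquid, and cover with more gel. Nearly all mice should yield spheroids.

**Why not embed it like the crypts?** Cells suspended in gel miss the attachment step, even above an underlay. Only about a third of mice would be expected to give complete pairs.

**How can she verify the benefit?** She can split digests between both formats, which is worthwhile because the evidence comes from one laboratory.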